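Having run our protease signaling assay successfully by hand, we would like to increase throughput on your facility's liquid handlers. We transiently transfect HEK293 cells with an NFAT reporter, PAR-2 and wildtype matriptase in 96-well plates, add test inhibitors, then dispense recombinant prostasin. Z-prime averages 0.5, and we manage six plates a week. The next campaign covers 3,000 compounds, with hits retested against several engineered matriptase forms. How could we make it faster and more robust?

The biggest gain would come from transfecting one large batch in bulk, freezing assay-ready aliquots and moving to 384-well plates. That removes much of the transfection variability, which matters because a Z-prime of 0.5 leaves little margin. At 320 compounds per plate, the campaign takes ten plates, or twenty in duplicate, which is a week or two once validated.

- Start with about 10,000 cells in 30 µl in white poly-D-lysine plates, and leave them at room temperature for 30 minutes to reduce edge effects.
- Add compounds at 10 µM, with DMSO at or below 0.5%, 30 minutes before prostasin. Avoid washes, since HEK293 cells lift easily.
- Use one lot of prostasin near its EC80, with 0.1% BSA to limit losses in tubing, and order enough to cover dead volume.
- Assuming a luciferase reporter, use a one-step glow reagent at your established endpoint.
- Include 32 vehicle and 32 inhibited controls per plate, and pilot on three separate days, aiming for a Z-prime of 0.6.

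Counterscreen hits with a PAR-2 agonist peptide to remove toxic compounds and those acting on the receptor, calcineurin or luciferase. Fluorogenic assays with each purified enzyme will then separate matriptase inhibitors from prostasin inhibitors.

Pilot the engineered forms before fixing the retest protocol. If any is noncleavable (zymogen-locked), it can look dead with soluble prostasin even when wildtype responds, because it cannot be converted and probably needs the membrane-anchored partner. For those, cotransfect full-length, catalytically active prostasin, with HAI-1 to limit background. Add compounds at plating since signaling starts with expression, and run wildtype the same way so that potencies are comparable.

If miniaturizing costs too much signal, frozen cells in automated 96-well plates would cover the library in 38 plates. A stable reporter and PAR-2 line is worth the two or three months only if more campaigns will follow.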